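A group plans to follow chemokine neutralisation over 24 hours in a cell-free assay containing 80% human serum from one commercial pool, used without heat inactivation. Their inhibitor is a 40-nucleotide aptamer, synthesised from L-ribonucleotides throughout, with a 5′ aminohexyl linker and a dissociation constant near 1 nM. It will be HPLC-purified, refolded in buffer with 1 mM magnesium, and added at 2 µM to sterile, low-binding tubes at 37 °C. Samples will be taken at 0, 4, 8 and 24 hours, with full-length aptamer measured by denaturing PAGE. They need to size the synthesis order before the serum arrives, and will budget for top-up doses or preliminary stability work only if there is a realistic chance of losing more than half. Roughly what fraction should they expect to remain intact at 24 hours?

Ordinary unmodified RNA would disappear from 80% serum within minutes or less, and without heat inactivation we should assume the nucleases are fully active. But that expectation comes from D-RNA, and this aptamer is its mirror image at every position. Serum nucleases are chiral enzymes that cannot properly bind and cut an L-ribose backbone. We therefore needn't worry about the uncapped 3′ end, or about this pool being unusually rich in nucleases. The aminohexyl linker gives them no way into the chain either.

Mirror-image RNA still has its 2′ hydroxyls, so we should consider chemical cleavage, which ignores handedness. If we assume a typical rate of 10⁻⁷ to 10⁻⁶ per linkage per minute near neutral pH at 37 °C with millimolar magnesium, then 39 linkages over 1,440 minutes give roughly 0.6 to 5% loss. Serum can turn more alkaline as carbon dioxide escapes, which would speed this up, but losing half would take more than ten times our upper rate, and base pairing protects much of a folded aptamer.

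Could the 24-hour lane look weaker than the zero-hour lane without any cleavage? That sample has spent longer in contact with plastic and protein, but at 2 µM in low-binding tubes we expect little adsorption, and sterility takes care of microbial growth. Binding to the chemokine, even at a dissociation constant of 1 nM, is noncovalent and comes apart under denaturing conditions. Both samples contain the same serum, so extraction losses should be similar, and any truncated synthesis products left after HPLC are present from the start.

Nothing here gives us a realistic route to losing half. We should expect about 95% to remain intact at 24 hours, with good confidence in roughly 90% or more and very high confidence in more than half. They should size the order for a single 2 µM dose per tube, without top-ups or preliminary stability work.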